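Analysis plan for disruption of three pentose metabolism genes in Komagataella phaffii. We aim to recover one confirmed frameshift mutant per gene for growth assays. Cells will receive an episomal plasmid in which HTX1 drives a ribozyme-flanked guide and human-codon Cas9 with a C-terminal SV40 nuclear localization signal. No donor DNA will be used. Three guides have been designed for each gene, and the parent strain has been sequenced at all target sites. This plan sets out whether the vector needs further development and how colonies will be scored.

We will use the existing vector unchanged and proceed to routine screening. Redesign would be warranted if the nuclease were MAD7, which usually edits this yeast very poorly when given human codons and the SV40 signal. That enzyme calls for choosing the signal and exact coding sequence together, typically Set7 with a validated gene. Our nuclease is Cas9, for which human codons with SV40 are an established, effective combination in this host.

1. We will verify each plasmid by sequencing and confirm that every target lies beside an NGG motif, early enough in the gene for a frameshift to be likely to abolish function.
2. We will transform the nine constructs alongside empty vector and a known GUT1 guide. Colony counts will reveal transformation problems, and poor growth of the GUT1 controls on glycerol will show that editing is working.
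3. We will pick 12 colonies at random per guide, restreak them, and sequence across the cut site. Random picking prevents colony size from biasing the estimate.
4. We will calculate p as the number of confirmed frameshifts divided by the number of readable clones, and report it with a binomial confidence interval. In-frame changes and failed reads will be listed separately. Mixed traces will prompt another round of streaking.
5. Where more clones are needed, we will choose n so that 1 − (1 − p)^n reaches 0.95. For p = 0.3, this requires nine colonies. If no frameshifts appear, we will move to another guide.
6. If a gene yields no mutants while the control works, we will examine guide choice and possible essentiality. If the control also fails, we will check plasmid integrity and selection.
7. We will cure confirmed mutants of the plasmid by growth without selection, verify loss of resistance, and release them for growth assays.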